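A strip of lead acetate paper helps veterinary laboratories tell two forms of a cattle bacterium apart: one makes hydrogen sulfide and blackens it. Unfortunately, slow producers leave it white at the customary three days and are misidentified. Any test timed for brisk performers risks recording the unhurried as unable.

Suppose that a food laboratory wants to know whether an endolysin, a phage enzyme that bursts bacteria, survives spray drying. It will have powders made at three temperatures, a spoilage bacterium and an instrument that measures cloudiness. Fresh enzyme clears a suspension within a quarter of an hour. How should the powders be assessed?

Clearing is this laboratory's black strip, and partly damaged powders are its potential slow producers. Allowing them only fresh enzyme's quarter of an hour could condemn a workable drying process.

Endolysins often produce a reversed S-shaped curve, and weakened ones can sit quietly for over an hour before clearing cells rapidly. Whether drying has that effect must be checked. Compare redissolved powders with fresh enzyme at equal protein concentration, recording for at least three hours and until any decline levels off. Correct for the clearing of untreated cells. Then give each powder two scores: the lag before lysis, and the maximal rate once it starts.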